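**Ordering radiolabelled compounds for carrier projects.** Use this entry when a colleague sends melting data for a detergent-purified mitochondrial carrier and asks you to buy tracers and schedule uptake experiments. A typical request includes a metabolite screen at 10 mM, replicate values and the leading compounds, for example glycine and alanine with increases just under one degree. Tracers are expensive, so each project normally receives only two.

1. **Ask whether the hits were tried on other carriers.** Glycine and alanine at 10 mM can add about 0.5–1°C regardless of substrate. Buying the top two can therefore waste the allowance, even when they are reproducible, chemically alike and the only positives.
2. **Arrange that comparison before ordering.** Use several carriers with unrelated substrates, such as those for phosphate, dicarboxylates and ADP/ATP. Run them beside the target at 10 and 50 mM. Match buffer, lipid and detergent, because evidence on this background is limited and its size may vary.
3. **Subtract each protein's untreated melting temperature.** Baselines differ between carriers. Use independent preparations to estimate error.
4. **Buy tracers for selective hits.** The target should respond alone or well above the others at the same concentration. Rising with dose is insufficient, since nonspecific effects can do that too.
5. **Request a wider screen if nothing qualifies.** The library may lack the substrate.
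6. **Book liposome assays for qualifying compounds.** Binding does not prove transport. If reconstitution fails, seek genetic or metabolomic support.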